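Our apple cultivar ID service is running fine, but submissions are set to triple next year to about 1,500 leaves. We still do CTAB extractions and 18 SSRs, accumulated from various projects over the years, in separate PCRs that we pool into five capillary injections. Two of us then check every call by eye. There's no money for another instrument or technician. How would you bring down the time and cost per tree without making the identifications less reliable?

I would cut to about 12 SSRs in two multiplex PCRs, with one injection each. For 1,500 leaves, that means 3,000 PCRs and 3,000 injections, against roughly 9,000 and 2,500 now.

- Choose markers using your existing database. Keep clean, informative loci that separate everything the 18 do, favouring the ECPGR set for compatibility. Reserve the others for near matches. Sports will remain indistinguishable either way.
- Use a multiplex master mix in 10 µl reactions, starting at 0.2 µM per primer and adjusting to balance peaks. Relabel primers where sizes overlap.
- Extract young leaf punches in 96-well plates. Try a quick alkaline extraction with PVP and dilution, keeping CTAB for old leaves and failures. If many need repeating, plate-format CTAB is the better choice.
- Set up automatic bins and quality flags. Have one person review the calls, with a second reading only flagged profiles, new genotypes and mismatches. Allow three alleles for triploids.

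Before switching, run about 95 previously typed samples blind, including close relatives, triploids and poor leaves. New dyes and mixes can shift apparent sizes, so recalibrate your bins against the database. Then include two reference cultivars and a blank on each plate, and re-extract about 5% to track errors.

If you can only change one thing before next season, make it the multiplexing.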